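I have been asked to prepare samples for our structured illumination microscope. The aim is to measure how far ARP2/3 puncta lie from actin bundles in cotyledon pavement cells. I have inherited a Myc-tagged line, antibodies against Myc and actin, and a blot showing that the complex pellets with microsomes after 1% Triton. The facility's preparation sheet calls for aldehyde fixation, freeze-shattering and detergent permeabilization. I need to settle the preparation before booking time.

Better resolution cannot recover protein that has left the cell. The blot tempts me to trust the sheet, but ARP2/3 can survive detergent in microsomes and still escape from aldehyde-fixed tissue. I could try saponin, but I have no evidence that it would help. I need to tether the complex first with the crosslinker MBS.

My base will be 100 mM PIPES, 10 mM EGTA, 4 mM MgCl₂ and 0.05% Triton at pH 6.9, free of Tris, glycine and thiols. I will add MBS freshly from dry DMSO. At room temperature, the cotyledons get 20 minutes with 400 µM MBS alone, then an hour with 200 µM MBS, 2% fresh formaldehyde and 0.5% glutaraldehyde. After washing and shattering, they should tolerate an hour in 0.1% Triton, followed by glycine washes and antibodies.

The loss without MBS has not been quantified, so I will image MBS-free and untagged controls at matching settings, scoring only actin-positive cells. I must also remember that touching a bundle does not prove a punctum is nucleating actin.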